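About fourteen hours in broth is what Histophilus somni from cattle swabs seems to need to reach its peak DNA signal. The bacteria as a whole level off hours sooner, so harvesting when overall growth stops shortchanges this species.

I've also been reading about rats that take nicotine but initially press the drug lever and a dummy lever indiscriminately. Some choose correctly later, possibly because doses become more costly. Early exclusion loses these learners. The biology is unrelated, but both mistakes let the front-runners decide when observation ends.

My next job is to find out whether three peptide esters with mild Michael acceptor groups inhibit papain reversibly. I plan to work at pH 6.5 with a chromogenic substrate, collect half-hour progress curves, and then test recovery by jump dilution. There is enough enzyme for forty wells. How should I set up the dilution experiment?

I have to pick an endpoint, and the handiest cue comes from the fastest thing I can see. Anything slower would be scored as never happening. A flat progress curve would be my broth plateau, and an ester that bonds late would be my excluded rat, wrongly filed as reversible. Unlike the rats, though, my compounds need no change of task, just more time.

Against cathepsin L, such esters can inhibit within 30 minutes but become irreversible only over hours, probably by way of a tight, dissociable complex. I can only suspect that of papain, so I'll test it. I'll preincubate with a fivefold excess of ester for 1 and 12 hours, provided both components last, and dilute 100-fold alongside equally aged vehicle controls. Substantial, steady recovery will mean reversible over that period. If recovery is dropping, I'll add later times before classifying.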